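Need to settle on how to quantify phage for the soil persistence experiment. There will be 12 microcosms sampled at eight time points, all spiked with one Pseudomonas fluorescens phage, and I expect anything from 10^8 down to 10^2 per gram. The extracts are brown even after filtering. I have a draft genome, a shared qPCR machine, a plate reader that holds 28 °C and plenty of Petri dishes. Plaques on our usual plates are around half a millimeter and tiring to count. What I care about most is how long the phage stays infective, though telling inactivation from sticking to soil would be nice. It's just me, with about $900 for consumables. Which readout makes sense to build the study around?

Build it around plaque assays. They measure infectivity and tolerate brown extracts, whereas qPCR also counts inactive phage and suffers from humic inhibition. Plate reader lysis curves are less precise near your lower limit.

1. Enlarge the plaques first. Try 0.3% ordinary top agar, fewer host cells and a few millimolar calcium and magnesium. Firmer agar, or agarose at the same percentage, can shrink plaques and lower counts. Phages differ, so compare 0.2, 0.3 and 0.5% agar, adding 0.15% agarose if your genome exceeds 200 kb. Choose a recipe that sets reliably and where further softening no longer raises the count, then keep it throughout. Count from photographs against a dark background.
2. Pilot the extraction with spiked soil. Shake 1 g in 9 mL of buffer for 30 minutes, centrifuge and filter through 0.45 µm PES. Compare SM buffer with 1% potassium citrate, and measure recovery an hour after spiking as your baseline.
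3. For each of the 96 samples, spot 10 µL of tenfold dilutions, then pour duplicate overlays at the best dilution the next day. Budget for roughly 300 plates and 100 filters, which should fit within $900.
4. At 10^2 per gram, expect at most 10 plaques per mL of extract. Plate several 1 mL portions, or use most probable number enrichment confirmed by spotting.
5. To assess sticking, plate some unfiltered slurry or enrich the washed pellet with host, since bound phage may still infect. Include unspiked soil as a control.

Freeze soil at every time point for optional qPCR with an inhibition control. Genomes persisting in the extract while plaques decline would suggest inactivation, whereas both falling could mean binding or degradation.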